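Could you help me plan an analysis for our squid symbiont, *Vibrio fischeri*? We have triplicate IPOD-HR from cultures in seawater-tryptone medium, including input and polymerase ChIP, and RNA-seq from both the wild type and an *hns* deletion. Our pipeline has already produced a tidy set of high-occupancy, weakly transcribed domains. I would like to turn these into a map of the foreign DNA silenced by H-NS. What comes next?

First, search below zero. IPOD measures recovery at an interphase, and some protein-bound DNA is depleted there. In *V. cholerae*, it is the negative domains that are AT-rich and extensively overlap H-NS binding. Positive domains are quiet too, but are GC-richer and enriched for metabolic genes. Your set could therefore omit much of what you want, however loose the cutoff.

Multiply your z-scores by −1 and smooth over 256 and 512 bp. Seed wherever the 512 bp track's median across at least 1,024 bp exceeds the inverted 256 bp track's 90th percentile. Extend while the median remains above threshold, stopping at zero crossings.

Accept only troughs that are present in IPOD versus input before polymerase subtraction, which can itself create dips at busy genes. They should also be reproducible, well mapped and weakly transcribed.

Keep the two classes separate and compare their AT and mobile-element content. The *V. cholerae* assignment rests largely on ChIP-seq from another strain, so let your deletion decide: check, domain by domain, where transcripts rise.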